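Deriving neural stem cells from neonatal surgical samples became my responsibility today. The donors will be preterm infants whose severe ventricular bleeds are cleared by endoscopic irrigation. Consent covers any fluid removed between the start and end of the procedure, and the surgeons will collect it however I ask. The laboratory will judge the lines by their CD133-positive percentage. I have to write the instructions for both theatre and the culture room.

My instinct with scarce cells is to collect every drop. Here, though, I am after a proportion, and the bulk of the fluid is the poorer source. Lavage grows into cultures where CD133-positive cells are typically a minority, around a quarter, while the cerebrospinal fluid already in the ventricles gives well over double that. The difference is there at passage 3, so I cannot assume that a mixture would sort itself out in culture.

My theatre instruction therefore matters most. It will read: "Before admitting any Ringer's solution, collect fluid from the outflow channel into a 50 mL syringe, using as little suction as possible. Cap it, label it as the first draw, and add nothing to it."

In the culture room, I will handle that syringe alone and without delay. After 10 minutes at 370 × g, I will take up the pellet, blood and all, in DMEM/F12 plus N2, B27, nonessential amino acids and antibiotics. The medium also needs 10 ng/mL LIF, 2 µg/mL heparin and 20 ng/mL each of FGF2 and EGF. I will use plates coated with poly-L-ornithine/laminin and vary the initial density across wells, as the best value is unknown. The first medium change falls at 24–48 hours, by which time small clumps should be showing. Later passages start at 12,000 cells/cm² and should double in about four days.

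Quality control comes at passage 3. I anticipate CD133 on somewhere near 60% of cells, no CD45, and possibly some CD34. SOX2, nestin and NKX2.1 should predominate, with PAX6 scarce. Waiting until passage 7 is unlikely to improve purity, so any enrichment will come from magnetic CD133 selection after expansion.

All this has a slim evidence base, and I will not assume it extends to term babies or blood-free fluid. For my first donors, I will keep a separate lavage culture and measure both at equal passage.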